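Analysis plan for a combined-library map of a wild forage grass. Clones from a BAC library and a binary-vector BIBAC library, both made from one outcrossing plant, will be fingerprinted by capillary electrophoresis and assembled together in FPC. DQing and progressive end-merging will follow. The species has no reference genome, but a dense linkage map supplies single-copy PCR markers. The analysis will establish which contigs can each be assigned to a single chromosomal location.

Fingerprint contigs arise when clones share more bands than chance predicts. Repeats or duplications may give unrelated clones enough shared bands to join during the stringent first build. Because the DQer only tightens cutoffs, such contigs can persist with many questionable (Q) clones, and auditing end-merges would miss them.

We will therefore order contigs by Q clones divided by total clones. Testing will begin above approximately 20%, or twice the map mean, excluding tiny contigs with one Q. We will also test linkage conflicts, some late merges and a random low-Q sample.

Markers will be assayed on several clones per contig segment. Two linkage groups, each supported by at least two clones, will define a chimera. Distant clusters within a group will also be investigated. Isolated discordant clones will be removed or reassigned, and allelic duplication will not count.

Confirmed chimeras will be rebuilt at 1e-60. We expect most to require manual division into pieces that each anchor to one region.

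Since support for the threshold is limited and inconsistent between laboratories, we will recalibrate it from high-Q and random confirmation rates. It will never justify splitting by itself.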